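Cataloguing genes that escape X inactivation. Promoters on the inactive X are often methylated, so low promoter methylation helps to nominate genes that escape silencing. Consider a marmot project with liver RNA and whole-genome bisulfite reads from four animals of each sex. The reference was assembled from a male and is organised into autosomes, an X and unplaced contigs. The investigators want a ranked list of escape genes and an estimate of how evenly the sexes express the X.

A hurried catalogue could count Y genes as X genes that females have silenced, distorting both the ranking and the expression balance. A male reference lacking a named Y may hold megabases of it under X or autosomal labels.

The gene set must therefore be checked against DNA depth first. Normalise each marmot's bisulfite coverage to its autosomes, preserving sites with no reads, and calculate the female-to-male ratio in windows along every chromosome. Ratios near 2 support X-specific sequence, and ratios near 1 indicate pseudoautosomal or autosomal sequence. Ratios below about 0.3 mark candidate Y. Averaging whole chromosomes hides these blocks.

Corroborate each candidate through consistent coverage in males, male-only expression and male-specific PCR. Mismapping can push real Y above 0.3, so inspect the ratio at Sry and withhold doubtful regions. Remove the misplaced genes from both the X set and the autosomal baseline. Only then rank the X-specific genes by female promoter methylation and compare their expression between sexes.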